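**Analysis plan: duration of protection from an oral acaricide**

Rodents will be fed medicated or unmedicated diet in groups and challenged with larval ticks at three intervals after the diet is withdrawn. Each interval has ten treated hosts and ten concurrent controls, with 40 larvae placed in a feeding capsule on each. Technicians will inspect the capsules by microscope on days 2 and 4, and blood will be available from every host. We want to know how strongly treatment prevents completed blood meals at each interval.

**Primary outcome.** We will use the number of replete larvae recovered from each host. The decline in attached larvae will not be converted into efficacy, because inspection overlooks many feeders, killed larvae stay in place, and late attachment offsets detachment. Restricting the count to engorging larvae does not help, since some shrivel without leaving. When protection is partial, subtraction may overstate it by roughly ten points or more. The evidence for that size is thin, so we will apply no correction factor, although we can check the gap in our own records.

**Collection.** From infestation onward, each host will occupy its own wire cage above a water moat. Moats will be searched twice daily from that day through day 4, and beyond it while live larvae are feeding. Flat and replete larvae will be logged separately.

**Calculation.** At each interval, efficacy will equal 100 × (C − T) / C, with C and T representing mean replete larvae per control and treated host. Hosts yielding none will be included.

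**Molting.** Replete larvae will be held by host for about eight weeks. We will then apply the same formula to nymphs per host to capture delayed deaths.

**Replication.** Uncertainty will be calculated across hosts. We will report how many yielded any replete larvae, because a group's survivors may all come from one poorly dosed animal.

**Exposure.** Plasma drug will be measured in every treated host and plotted against replete counts to locate the protective concentration.

**Quality checks.** We will confirm that all controls yielded replete larvae and compare the proportion of applied larvae accounted for in each group. Any imbalance will be reported as a possible bias.

**Interpretation.** Microscopy will serve only to support death during attachment. If collection fails, we will state that completed feeding was not measured. These capsule results will not be presented as field efficacy.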